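In Drosophila kept on one facility's cornmeal, malt and syrup food, vials of virgin females repeatedly develop a mucous surface film despite preservatives. That food contains 1.5 g of Nipagin (methylparaben) and 4.5 mL of propionic acid per litre of water. Assuming that standard preserved food stays clean can therefore leave you with an unnoticed problem in the control group when you compare gut cell renewal in virgin and mated females.

The film is likely microbial and probably raises renewal by stressing the gut, although it may only mark old or wet food, or already infected flies. Anything that raises renewal mainly in virgins could hide an increase caused by mating, but such masking by film isn't established.

The cheapest check is to keep several virgin and mated vials on your usual food, at your usual density, temperature and transfer interval, for the length of the experiment. Inspect the surfaces daily and record film by group. If none appears, keep your recipe.

If film appears, run both groups on usual and modified food side by side. A workable recipe is to double Nipagin to 3 g per litre of water, though its advantage over standard food isn't established. Match any solvent across conditions. Score film and measure renewal by counting dividing cells or by lineage tracing, with vials as replicates. The preservative could itself affect the flies, so check survival and egg laying, and compare renewal in film-free mated vials on the two foods.

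If film and virgin renewal both fall without such side effects, adopt the change for both groups. If film clears and renewal is unchanged in both groups, film is unlikely to be distorting your baseline. If film persists or side effects appear, first try moving both groups to fresh standard food every one or two days, then check again.

How far the problem extends to other facilities and recipes isn't established. Looking costs almost nothing, so also inspect vials of males or sterile females, long tracing experiments at 29 °C, and comparisons of immunity, metabolism or lifespan between virgin and mated flies.

Standard food needs no change when virgins are held only for crosses scored by offspring genotype, when they are dissected as soon as they emerge as adults, or when both groups' vials stay free of film. If only your virgin vials had film, repeat the comparison on film-free food, whether or not mating seemed to have an effect.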